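Gentle handling shouldn't change a white cell's identity, or so an analyser's operator would assume. But I read that isolated neutrophils shed myeloperoxidase, the enzyme by which some instruments know them, and a share are then logged as monocytes.

Myelin offers a second case. Sheaths that have lost their axons become bright pieces linked by dim membrane. Confocal images can omit the links, probably for lack of sensitivity, and so likely overstate loss. Each time, the affected thing outlasts its signal.

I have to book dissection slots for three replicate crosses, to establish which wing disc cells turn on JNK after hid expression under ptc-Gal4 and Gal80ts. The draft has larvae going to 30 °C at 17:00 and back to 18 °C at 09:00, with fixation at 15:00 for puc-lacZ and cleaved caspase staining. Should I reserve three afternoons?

Those times mean sixteen hours of killing before I ask the casualties for a signal. Like the neutrophils and the thin membrane, my dying cells would be present but poorly marked, since puc-lacZ dwindles late in apoptosis, probably because of that process. All three replicates would misleadingly agree that only survivors respond.

The other cases call for different detection, but mine calls for a different clock. A 6 h pulse with 6 h of recovery shows the reporter in dying and surviving cells, while fixing without that recovery catches little induction. I'll warm the larvae at 07:30, return them to 18 °C at 13:30, and book three evenings from 19:30, checking the first batch for labelled dying cells before continuing.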